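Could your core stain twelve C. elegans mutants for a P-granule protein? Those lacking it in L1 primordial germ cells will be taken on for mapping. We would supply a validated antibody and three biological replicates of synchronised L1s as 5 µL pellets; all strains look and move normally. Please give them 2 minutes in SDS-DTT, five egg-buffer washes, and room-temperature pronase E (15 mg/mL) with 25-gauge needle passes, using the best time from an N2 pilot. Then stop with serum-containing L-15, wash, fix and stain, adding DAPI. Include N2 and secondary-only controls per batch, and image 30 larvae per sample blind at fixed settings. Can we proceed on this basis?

Because a hit here is an absence of signal, anything that keeps antibody out of a larva will look like the phenotype you want. SDS-DTT and pronase work by attacking the cuticle, and the useful window is narrow. Too little treatment leaves animals sealed, while too much breaks them into cells and fragments. Your N2 pilot can find a time that leaves recognisable, stainable larvae, but it finds that time only for the N2 cuticle.

The twelve mutants need not share it. Normal shape and movement argue against gross cuticle defects, but changes in surface coat or cross-linking can alter chemical and protease sensitivity in worms that look entirely ordinary. A more resistant strain would stay largely sealed. In a more sensitive one, the opened animals could disintegrate, leaving the unopened ones as the intact larvae we choose to image. Either could give thirty convincingly negative animals.

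The planned controls would not expose this. N2 would stain well, and the secondary-only samples would be clean. DAPI is small enough to enter fixed animals that exclude antibodies, so it could show both germ cell nuclei in a larva the primary never reached. A heritable difference in permeability would also repeat across all three replicates, and you could end up mapping a cuticle gene. Antibody specificity and scoring bias worry me much less, given the validation, blinding and fixed settings.

What is missing is evidence, within each larva, that antibody reached the germ cells. That costs one extra channel and is far less work than optimising twelve digestions.

I would proceed with one addition, a co-stain using an IgG from another host species against an abundant antigen unrelated to P granules, such as tubulin. Score only larvae in which Z2 and Z3 are identifiable and positive for that marker. Strains that lack your protein in those cells can go forward to mapping. Where both signals are missing, treat the strain as unscored and restain it by freeze-cracking before deciding.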